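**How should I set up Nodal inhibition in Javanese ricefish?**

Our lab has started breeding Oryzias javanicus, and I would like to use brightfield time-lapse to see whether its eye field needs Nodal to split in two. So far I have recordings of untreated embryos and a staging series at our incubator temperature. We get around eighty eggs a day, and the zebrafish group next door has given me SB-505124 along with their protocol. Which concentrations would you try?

The usual move is to keep the zebrafish 4-cell start and vary only the concentration, but that can miss the usable window altogether. In your fish's relative, Japanese medaka, SB-505124 makes embryos disintegrate if it arrives before the blastula stage. Added to blastulae, a mere 7.5 µM leaves them whole, lacking somites, with severe central nervous system defects and frequently cyclopic. Zebrafish commonly get 50 µM.

The medaka evidence is slim and may not carry over to your species, so test timing too:

1. Use your staging series to select cleavage, early blastula and late blastula groups, with chorions on. Gastrulae are too late, as Nodal has already been at work.
2. Split each group among solvent alone and, say, 3.75, 7.5 and 15 µM. For 8 mL, those doses take 3, 6 and 12 µL of 10 mM stock. Equalize the solvent.
3. Keep the drug present and record through late segmentation.
4. Score how many stay intact, and separately how many of those have the defects.

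Take the start that keeps embryos alive and the smallest dose that works consistently. If eggs run short, try blastulae at 7.5 µM first.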